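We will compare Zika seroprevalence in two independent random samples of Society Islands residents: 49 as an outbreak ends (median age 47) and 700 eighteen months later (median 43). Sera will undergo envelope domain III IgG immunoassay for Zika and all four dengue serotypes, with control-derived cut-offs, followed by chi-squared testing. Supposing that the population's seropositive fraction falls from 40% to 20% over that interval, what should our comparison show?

Your first survey carries most of the uncertainty, so it is worth asking whether those 49 people could over-represent heavily exposed residents. Random sampling makes that a matter of chance, which the test already allows for. To create the whole decline, a population at 20% would have to yield about 20 positives where 10 were expected, which is very unlikely. The four-year difference in median age is also too small to matter much. Zika was new to the population at all ages, and even a steep gradient of one percentage point per year would explain only about four of the twenty points.

Assay error might not cancel if dengue cross-reactivity or cut-offs differed between surveys. However, domain III is comparatively type-specific, your dengue measurements would help reveal a shift, and nothing here suggests one approaching twenty points. Use the same controls and cut-off method throughout. A constant false-positive rate of 5% would merely narrow the gap to about nineteen points.

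You should see about 20 of 49 positive initially and 140 of 700 later. That gives a chi-squared of roughly 11 on one degree of freedom, with p near 0.001 and adequate expected counts. The first estimate will be imprecise, with a 95% interval of roughly 28–55%, but your power is around 85–90%. The comparison should therefore show a significant fall of about twenty percentage points, with its exact size less certain than its direction.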